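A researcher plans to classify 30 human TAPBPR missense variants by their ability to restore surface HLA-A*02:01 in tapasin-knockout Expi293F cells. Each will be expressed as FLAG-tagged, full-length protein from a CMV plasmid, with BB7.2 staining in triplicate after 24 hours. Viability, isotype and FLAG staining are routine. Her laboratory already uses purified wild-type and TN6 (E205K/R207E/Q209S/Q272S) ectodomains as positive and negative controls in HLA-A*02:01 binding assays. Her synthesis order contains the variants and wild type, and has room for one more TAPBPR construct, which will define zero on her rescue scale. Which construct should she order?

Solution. The zero should represent the surface HLA-A*02:01 on transfected cells that receive no TAPBPR activity from the plasmid. TN6 is the natural candidate, so the question is whether its failure in a binding assay guarantees failure in this one.

The purified assay tests an ectodomain against folded HLA at a chosen concentration. Rescue involves full-length protein, driven by a strong promoter and confined to the same membrane as newly made, incompletely loaded HLA. High local concentration can compensate for a large loss of affinity, and those immature molecules may depend on different contacts. Moreover, a little chaperone activity may suffice before HLA supply becomes limiting. TN6 alters one part of an extensive interface, so it could bind undetectably in solution and still rescue substantially. If it gave half the wild-type increase, a variant retaining half the rescue would score zero, and weaker variants would score below it.

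Background staining is less troubling. HLA-A*02:01 reaches the surface to some extent without tapasin, and any endogenous TAPBPR remains, but both contributions are shared across wells and belong in the baseline. FLAG staining cannot resolve the TN6 question, since it reports abundance without establishing inactivity. The best argument for TN6 is that it matches the burden of making a membrane protein. Over 24 hours, with viability monitored, that mismatch is probably a smaller error than subtracting real activity. A newly designed interface mutant would carry the same uncertainty as TN6, whereas stopping translation before any folded domain is made removes it.

She should order the same TAPBPR plasmid with tandem stop codons early in the coding sequence, just after the signal peptide. Because this construct will give no usable FLAG signal, she should include a cotransfected fluorescent marker in every well and gate all samples on that. Residual rescue by TN6 is a credible risk rather than a certainty, but the stop construct is very likely to provide a true zero.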